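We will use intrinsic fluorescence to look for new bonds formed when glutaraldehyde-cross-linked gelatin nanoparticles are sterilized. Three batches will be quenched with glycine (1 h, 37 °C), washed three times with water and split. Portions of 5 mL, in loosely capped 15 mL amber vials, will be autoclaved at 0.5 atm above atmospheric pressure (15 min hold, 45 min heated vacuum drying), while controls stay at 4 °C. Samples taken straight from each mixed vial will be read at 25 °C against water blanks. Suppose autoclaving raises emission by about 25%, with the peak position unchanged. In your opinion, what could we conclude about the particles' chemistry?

Stronger emission at an unchanged wavelength could mean more fluorescent bonds, but it is also what a more concentrated suspension would give. A 25% rise requires losing only about 1 mL of the 5 mL. That is quite plausible for loosely capped vials during 45 minutes of heated vacuum drying, and the refrigerated controls would suffer no comparable loss. Mixing, water blanks and replicate batches do not correct for this.

Weigh the vials before and after autoclaving, replace the lost water, and check whether the increase survives. As designed, the experiment would not establish any change in particle chemistry, because evaporation alone could explain the whole rise.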